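A marker is declared specific after a finite survey, and populations outside that survey may carry it too.

Mouse antibody panels, for example, assume that B cells lack CD4. In rat spleen, most marginal zone B cells have it. Using CD4 to remove T cells there is expected to remove many of these B cells as well, so any lost function could be blamed on the wrong lineage.

**Worked case**

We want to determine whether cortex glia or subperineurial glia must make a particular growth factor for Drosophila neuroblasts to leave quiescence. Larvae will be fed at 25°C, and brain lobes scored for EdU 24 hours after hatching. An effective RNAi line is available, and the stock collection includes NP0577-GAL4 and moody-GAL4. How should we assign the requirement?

Like depletion, knockdown acts on everything its selector recognises. The driver replaces the antibody, and unintended glia replace the B cells. At this age, "subperineurial" moody-GAL4 labels most subperineurial glia but also almost half of neuropil glia, while NP0577-GAL4 labels all cortex glia and some others. A simple two-way comparison could award either candidate a third population's role.

Start by crossing each driver to UAS-histone-RFP under the planned conditions. Stain for Repo, and sort every glial nucleus in a hemisphere by anatomy: at the surface, among neuronal cell bodies, or at the neuropil border. Only then count RFP labelling. If moody-GAL4 knockdown impairs reactivation, repeat it with neuropil glia excluded by GAL80 before calling the requirement subperineurial.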